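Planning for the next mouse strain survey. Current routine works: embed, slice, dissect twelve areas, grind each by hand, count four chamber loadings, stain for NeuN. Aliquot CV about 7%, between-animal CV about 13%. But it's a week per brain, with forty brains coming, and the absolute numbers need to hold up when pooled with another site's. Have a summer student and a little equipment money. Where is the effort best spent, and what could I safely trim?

I'd put the effort into recovery and agreement with the other site, because precision is already adequate and a systematic offset won't average out over forty brains. Slicing and dissecting can leave totals a quarter or more too low despite good aliquot agreement, probably through many small handling losses. So I'll map one hemisphere, if laterality doesn't matter, and count the opposite cortex or matching structure whole, with identical boundaries. Each animal's areas get multiplied by its intact total/summed count, including any unassigned tissue in the sum. That assumes equal loss across areas, so I'll report raw counts and factors too.

The other site needs its own calibration if it sections. Before starting, we should agree on fixation time, boundaries and NeuN scoring, then exchange suspensions to test counting and matched hemispheres to test preparation.

The safest trim is from four chamber loadings to two. If 7% is the scatter between single loadings, that only raises the between-animal CV from 13% to about 13.5%. I'll count at least 400 nuclei in total and add a third loading when the pair differs by more than 20%. NeuN staining can be batched. I wouldn't cut animal numbers or shorten grinding.

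The money should go on extra matched homogenizers and a motor drive, validated against hand grinding, or on a chamber camera if counting takes longer. The student can grind and count blind once our results agree, while I keep the dissections.

I'll spread strains across batches, include a shared reference suspension in each, and make sure at least one strain is run at both sites.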